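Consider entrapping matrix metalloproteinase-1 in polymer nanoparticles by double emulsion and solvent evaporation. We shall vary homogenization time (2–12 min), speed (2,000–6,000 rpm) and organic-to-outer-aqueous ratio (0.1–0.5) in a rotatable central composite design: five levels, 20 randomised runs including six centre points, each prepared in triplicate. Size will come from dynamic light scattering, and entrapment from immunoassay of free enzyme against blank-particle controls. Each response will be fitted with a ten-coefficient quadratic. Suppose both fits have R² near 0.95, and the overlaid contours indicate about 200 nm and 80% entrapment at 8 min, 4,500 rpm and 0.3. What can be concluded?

The first consideration is whether the proposed point lies where the model is well supported. Taking the stated limits as axial points, the factorial levels are about 4 and 10 min, 2,800 and 5,200 rpm, and ratios of 0.18 and 0.42. The chosen setting is roughly 0.3, 0.4 and 0 coded units from the centre, close to the six centre runs. Twenty runs leave ten residual degrees of freedom, five for lack of fit. Size may level off with longer mixing, which a quadratic describes imperfectly, but that would mainly distort predictions near the edges.

Entrapment by difference also requires particles to be separated from free enzyme. As a rough estimate, a 200 nm polyester particle sediments at several millimetres per minute at 20,000 g, thousands of times faster than a protein of about 50 kDa. An ordinary high-speed spin of half an hour should therefore separate them adequately.

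The more serious question is what happens to the enzyme at solvent interfaces. Dispersing 0.1 mL as 1 µm droplets creates about 0.6 m², enough to adsorb roughly a milligram of protein within the mixing time. That could inactivate much of a microgram-scale load unless a stabiliser competes. However, enzyme held at the inner interface mostly stays in the particles, so this threatens activity more than entrapped mass. Escaped enzyme that lost its epitopes would inflate entrapment, and blank particles would not show this. For the true value to be 60%, half the escaped enzyme would have to go undetected. That is possible, but the outer stabiliser normally limits such loss, and a smaller bias is likelier.

The supported conclusion is that 8 min, 4,500 rpm and a ratio of 0.3 should give particles near 200 nm with about 80% entrapment, measured by difference. Fresh batches at that setting should confirm the prediction, ideally with a check of enzyme recovery. The design does not establish how much enzyme remains active, which requires an activity assay on released material.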